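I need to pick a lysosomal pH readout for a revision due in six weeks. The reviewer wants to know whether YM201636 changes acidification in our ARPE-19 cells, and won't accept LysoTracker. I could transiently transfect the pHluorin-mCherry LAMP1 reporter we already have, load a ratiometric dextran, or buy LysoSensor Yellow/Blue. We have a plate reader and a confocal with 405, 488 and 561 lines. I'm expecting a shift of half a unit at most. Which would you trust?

I'd trust ratiometric dextran on the confocal. Use Oregon Green 488 with a tetramethylrhodamine reference, ideally on the same dextran. Its pKa near 4.7 suits lysosomes, whereas pHluorin is largely quenched there. LysoSensor Yellow/Blue is a plate reader fallback, but prefers UV excitation and can itself raise pH.

Load 10 kDa dextran at about 0.2 mg/mL overnight, then chase for three to four hours before adding YM201636, so altered delivery doesn't confound the result. Image live at 488 and 561 nm.

Calibrate from pH 4 to 6.5 in high-potassium buffers with 10 µM each of nigericin and monensin, separately for drug and DMSO. Include 100 nM bafilomycin A1 as a positive control, and run three independent experiments after a pilot to confirm that you can resolve about 0.2 units.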